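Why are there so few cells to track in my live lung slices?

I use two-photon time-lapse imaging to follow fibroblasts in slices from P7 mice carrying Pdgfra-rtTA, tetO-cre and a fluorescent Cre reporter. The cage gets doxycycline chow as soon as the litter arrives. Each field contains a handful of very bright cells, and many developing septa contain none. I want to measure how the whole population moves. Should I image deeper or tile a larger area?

Bright but scattered cells are what you get when Cre acts in only part of a population. A recombined reporter shines at full strength, while missed cells stay dark at any imaging depth. Here, induction relies on the mother's milk, which probably contains too little doxycycline. Giving her an injection leaves that dependence in place.

For your next litter, inject doxycycline into each newborn's peritoneal cavity at P0, at 100 mg/kg. Draw up 10 µL per gram of a 10 mg/mL sterile saline solution, which is 15 µL for a 1.5 g animal. Choose a 30-gauge or finer needle and look for seepage afterward. Start the mother on 625 mg/kg chow that day, no earlier, and continue until slicing at P7.

Reports of better labeling this way are informal, and the milk explanation is unproven, so verify it. Fix slices from both regimens, stain for PDGFRα, and compare the fraction of stained cells carrying the reporter, with undosed mice as background controls. If coverage remains patchy, check your injections before trying additional doses.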